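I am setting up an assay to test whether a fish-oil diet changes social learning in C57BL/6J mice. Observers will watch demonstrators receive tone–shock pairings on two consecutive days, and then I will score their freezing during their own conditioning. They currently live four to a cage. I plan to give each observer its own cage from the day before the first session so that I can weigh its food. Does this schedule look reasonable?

**Best answer:** Weigh the food by cage and leave the groups together. In this strain, living alone from just a day before observation weakens the observer's later fear acquisition. You could shrink the very response you hope the diet will change.

Keep compatible same-sex groups of about four for two to four weeks, apart from demonstrators. Move each whole group to a clean cage 24 hours before starting, and reunite its members overnight between sessions. After the last observation, hold each mouse alone for only about 15 minutes, then give five tones and five tone–shock pairings.

Percent freezing is 100 × seconds immobile ÷ seconds scored, excluding the shock. Analyze trials 7–10 separately, since they reflect direct acquisition, where isolation matters most. Because diet is assigned by cage, use several cages per diet and treat the cage as your experimental unit.

The housing evidence is thin and comes from young mice in mixed-sex, mixed-strain cages. To check it in yours, cross housing with observation in a pilot and test the interaction.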